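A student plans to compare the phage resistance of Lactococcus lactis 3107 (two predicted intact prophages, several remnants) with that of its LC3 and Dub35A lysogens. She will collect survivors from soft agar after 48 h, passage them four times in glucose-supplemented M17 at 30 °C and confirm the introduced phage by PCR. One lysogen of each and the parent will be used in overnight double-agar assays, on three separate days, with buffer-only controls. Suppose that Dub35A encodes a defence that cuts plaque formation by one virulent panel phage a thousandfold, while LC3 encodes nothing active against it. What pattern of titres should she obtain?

Let's put rough numbers on the plate. Suppose the virulent stock gives 10^9 PFU/mL on the parent. Plating 100 µL of a 10^-6 dilution gives about 100 plaques, and a thousandfold defence moves that count to the 10^-3 dilution. Even there we add only 10^5 phages to roughly 10^8 cells, so we are far from saturating the defence or killing the lawn outright.

Could the resident prophages interfere? Spontaneous induction usually involves a small minority of cells, and even a generous one percent per generation is easily outrun by a lawn doubling about hourly. All three strains carry the same residents and should be immune to whatever those release, and we apply no inducing treatment. To fake a thousandfold difference, induction would have to wreck one lawn or supply plaques in numbers rivalling our counts. Both are unlikely, and the buffer-only plates would show either.

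Could our survivors be receptor mutants carrying leftover phage DNA? Such mutants arise at very roughly one in 10^6 cells or fewer, whereas temperate phages generally lysogenize far more often, so true lysogens should dominate. Four passages at about 1:100 also dilute non-replicating carry-over about 10^8-fold. A junction PCR on a purified colony would confirm integration, but we have little reason to expect the wrong strain.

So we expect that panel phage to give about the same titre on the parent and the LC3 lysogen, and about a thousandfold less on the Dub35A lysogen: in our example, 10^9, 10^9 and 10^6 PFU/mL. Those are plaquing efficiencies of about 1, 1 and 10^-3, well separated against day-to-day scatter of roughly twofold. Any plaques on the Dub35A lysogen may be smaller or include escape mutants, and the buffer-only lawns should be plaque-free. Each lysogen should also resist its own temperate phage through repressor immunity, which is a separate effect.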